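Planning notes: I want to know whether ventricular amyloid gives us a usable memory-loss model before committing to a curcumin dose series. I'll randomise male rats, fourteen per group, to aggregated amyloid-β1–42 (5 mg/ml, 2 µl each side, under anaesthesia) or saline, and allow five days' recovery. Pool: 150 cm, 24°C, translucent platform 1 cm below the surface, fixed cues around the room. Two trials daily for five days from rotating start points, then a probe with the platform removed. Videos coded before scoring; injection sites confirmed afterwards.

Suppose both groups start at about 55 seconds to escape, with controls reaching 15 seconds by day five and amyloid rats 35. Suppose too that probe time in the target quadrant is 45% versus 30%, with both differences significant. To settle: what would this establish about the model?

The water maze was developed for rats, and it relies on animals that can swim, see distant cues and want to escape. I need to ask whether mine retain those abilities five days after ventricular injection. Both groups undergo anaesthesia and surgery, so any impairment would have to come from the amyloid itself.

Could slower swimming explain 35 seconds against 15? The amyloid rats would need to swim at less than half the control speed, which would be conspicuous and is unlikely after this treatment. Similar starting latencies are only mildly reassuring, because they probably sit near the trial limit. The probe is more persuasive, since the share of time spent in a quadrant depends little on speed.

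Poor vision or persistent wall-hugging could affect both measures. However, I have no particular reason to expect substantial visual loss, and the improvement from 55 to 35 seconds suggests that these rats can engage with the task. I can check speed and wall-hugging in the existing videos, and a visible-platform session after the probe would cheaply test vision and motivation.

I would take this as a usable spatial learning and memory deficit and proceed with the curcumin series. Controls clearly favour the target quadrant, while amyloid rats are only slightly above the 25% chance level, leaving room to detect rescue. Because they learned less initially, I could not claim faster forgetting specifically. With saline as the comparator, the result establishes an acute effect of this amyloid preparation, without demonstrating sequence specificity or progressive Alzheimer's disease.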